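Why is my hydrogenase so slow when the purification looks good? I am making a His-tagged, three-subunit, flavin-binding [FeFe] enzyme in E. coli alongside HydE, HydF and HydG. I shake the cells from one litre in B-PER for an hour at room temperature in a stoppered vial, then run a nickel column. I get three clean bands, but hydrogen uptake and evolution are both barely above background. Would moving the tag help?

That hour in B-PER stands out. A multisubunit hydrogenase can lose well over nine tenths of its activity during detergent extraction and still purify nicely. Before recloning, sonicate a fresh pellet.

Use 10 mL of nitrogen-saturated buffer containing 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Keep both DTT and FMN, because oxidation or flavin loss may contribute. Flushing with argon from pellet to extract keeps oxygen manageable on the bench.

Pulse at roughly 20% amplitude, 5 seconds on and 5 off, with the tip submerged and the sample below 10 °C. Three to five minutes of pulses is an untested starting point, so watch for released protein to plateau. Clarify cold in sealed tubes and purify immediately.

This advice derives from just one complex. To check yours, split a pellet and compare specific activities after both treatments with matched additives. Separately, test with and without fresh dithionite if your resin allows, since it reportedly helps some hydrogenases last.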